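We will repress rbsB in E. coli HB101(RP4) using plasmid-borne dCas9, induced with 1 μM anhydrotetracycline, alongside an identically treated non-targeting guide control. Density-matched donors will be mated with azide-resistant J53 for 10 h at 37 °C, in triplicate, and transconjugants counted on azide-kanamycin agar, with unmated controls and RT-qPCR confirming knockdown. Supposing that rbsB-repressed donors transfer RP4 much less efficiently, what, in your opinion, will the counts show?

One possible distortion is slower donor growth caused by anhydrotetracycline or dCas9. A 1 μM dose is about 0.4 to 0.5 μg/ml, a high but usable inducing concentration, and anhydrotetracycline is a weak antibiotic. Both arms receive it, both express dCas9, and both start at the same density. Any shared burden should therefore largely cancel. To mimic a tenfold transfer defect, the targeting guide would have to cost donors roughly three doublings relative to the control, which is unlikely for repression of a ribose-binding protein unless ribose is the carbon source.

The more substantial concern is the 10 h mating. New J53 transconjugants lack the repression system and can pass RP4 onward at the normal rate. While recipients remain plentiful, however, this spread and transconjugant growth multiply the initial transfers by about the same factor in both arms, preserving the difference. The contrast collapses only as recipients run out. As a rough illustration, a tenfold defect turns 1% conversion into 0.1%, but if the control has enough transfer opportunities to convert its recipients several times over, the repressed arm can catch up.

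The mating format determines how close that ceiling is. RP4 has rigid pili and transfers orders of magnitude better on surfaces than in liquid. In suspension, with growth and transfer slowing after a few hours, conversion will probably remain a minority of recipients. On a nutrient filter or agar, 10 h could readily saturate both arms.

Taking this as a liquid mating, the counts should show clearly fewer azide- and kanamycin-resistant colonies from rbsB-repressed donors than from the non-targeting control, with essentially none from unmated controls. Plating on azide alone will confirm that transconjugants remain well below total recipients. If they approach that total, or a surface mating is intended, a 30 to 60 minute mating with pre-induced donors is needed to show the size of the defect.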